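A neuroscientist would naturally assume that whatever S0859 changes depends on the bicarbonate transporters it is sold to block. Yet in cultured neurons, a working dose can also shut down GABA-A receptors, which normally restrain firing. The transporters may get credit for the receptors' work.

Cell biologists gauge cellular recycling by blocking breakdown and counting the fluorescent spots that accumulate. Long treatments alter counts even in mutants unable to recycle, probably by disturbing other processes. Both measurements lump a drug's side effects together with its advertised effect.

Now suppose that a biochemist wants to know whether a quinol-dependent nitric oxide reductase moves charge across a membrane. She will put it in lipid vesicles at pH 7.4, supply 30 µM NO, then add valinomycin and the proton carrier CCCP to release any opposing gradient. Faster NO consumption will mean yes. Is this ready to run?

Her comparison also captures everything the additives do. Gradient release corresponds to the intended block, and the enzyme is the bystander, like the GABA-A receptor. Valinomycin is known to slow one such reductase by about 30%, enough to shrink a doubling to 1.4-fold or erase a smaller rise. She could wrongly answer no, and adding CCCP afterwards leaves the inhibitor in place.

She first needs her own version of the recycling mutant: enzyme in detergent, with no gradient to release. There she should test each compound and their mixture against solvent, at working concentrations. She should then treat fresh vesicles with only a proton carrier that passes, trying 10 µM CCCP first. Because abundant NO can selectively slow the treated vesicles, she should record treated and untreated traces separately and compare slopes at one NO concentration near 5–10 µM.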